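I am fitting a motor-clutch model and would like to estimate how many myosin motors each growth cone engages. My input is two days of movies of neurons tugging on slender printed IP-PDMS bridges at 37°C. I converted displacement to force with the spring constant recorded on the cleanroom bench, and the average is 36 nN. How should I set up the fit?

These forces come from multiplying a submerged bridge's displacement by a stiffness obtained in air. Wetting can cut that stiffness roughly sixfold, so your motor count could be inflated accordingly. Warmth and two days of culture add little.

Before fitting, measure lateral midspan stiffness by AFM in liquid and recompute force as stiffness times displacement. Meanwhile, treat 6 nN as provisional, because the factor may differ for your design. Avoid replacing or adjusting the measurement with theory that omits prestress, which can underestimate wet stiffness three- to eightfold.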